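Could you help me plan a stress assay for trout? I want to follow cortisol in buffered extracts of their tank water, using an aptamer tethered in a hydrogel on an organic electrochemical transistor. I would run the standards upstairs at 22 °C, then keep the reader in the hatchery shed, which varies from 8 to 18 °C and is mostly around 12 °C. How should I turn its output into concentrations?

Your standards will be about ten degrees warmer than your usual samples. In buffer, cortisol aptamers on such transistors can lose their response or reverse it as temperature changes, while the cortisol-free output barely moves. I can't predict your sequence's behavior in cold extracts, but zeroing in the shed would not correct either fault.

Take one device to 8, 12, 18 and 22 °C. At each, read cortisol-free extract, a mid-range spike and a nearly saturating spike three times apiece, and do the same with a nonbinding strand. Keep the middle spike, since temperature also shifts affinity. Subtract the blank and control responses, then compare direction and magnitude. A difference might come from DNA folding or from the gel, but either would disqualify the upstairs curve.

If both spikes give matching responses throughout, use that curve. If they don't, keep the aptamer and see whether a temperature-controlled block is enough: choose a setting with a strong response of either sign, and read both standards and extracts on it.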